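Affinity tags let biochemists purify a receptor that is supposed to keep working normally. On the A2A adenosine receptor's cytoplasmic tail, however, a large tag weakens signalling, probably by crowding out a partner protein, while antagonist binding stays normal. At the other end, the same tag leaves both intact. In general, position matters, and one surviving function cannot vouch for another.

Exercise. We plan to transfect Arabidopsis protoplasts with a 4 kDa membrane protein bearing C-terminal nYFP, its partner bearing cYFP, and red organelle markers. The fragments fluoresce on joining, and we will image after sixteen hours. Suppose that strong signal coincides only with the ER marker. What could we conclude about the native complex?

Solution. Its location remains open. Fluorescence corresponds to the receptor's preserved binding, and delivery to the right membrane corresponds to its signalling. An 18 kDa fragment might block that delivery, leaving an ER address that the native complex never has.

In leaves, swapping fragments or termini can change the organelles labelled without extinguishing fluorescence. In protoplasts this is a suspicion to test. Image both reciprocal pairings against every marker, without favouring the smaller fragment. Repeat with N-terminal tags, and titrate the plasmid to vary expression. Unlike the receptor, the complex gives no readout untagged, so take any disagreement to immunolocalisation of the native protein.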